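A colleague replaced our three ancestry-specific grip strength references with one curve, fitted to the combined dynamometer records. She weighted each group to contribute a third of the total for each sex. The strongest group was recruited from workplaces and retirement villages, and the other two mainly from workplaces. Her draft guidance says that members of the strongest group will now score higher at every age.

That promise needs checking. Constant weights leave the strongest group dominating old age, so the curve can mistake changing membership for preserved strength and even exceed every original reference. In spirometry, pooled GLI 2023 FVC likewise exceeds the 2012 European prediction after about 78 in women and 91 in men, lowering percent predicted.

Within each age band, she should calculate each group's weight × count and divide by the sum across groups. Trending shares warn of confounding. She should then overlay the curves by sex, locate any crossovers, and multiply old percentages by old prediction / new prediction.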